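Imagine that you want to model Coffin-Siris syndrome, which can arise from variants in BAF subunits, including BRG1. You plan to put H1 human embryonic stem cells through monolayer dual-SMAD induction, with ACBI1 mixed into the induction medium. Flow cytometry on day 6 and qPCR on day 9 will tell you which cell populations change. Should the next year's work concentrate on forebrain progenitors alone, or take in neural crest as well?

That decision rests on what you do the day before induction. Follow the plan as written, and crest, PAX3 and MSX1 will all sit at control levels. BRG1 will vanish quickly, so you'll trust the negative and drop a lineage that does respond. To shift these fates, depletion must cover an early period that straddles the start of induction.

So on day −1, put 0.5 µM ACBI1 or vehicle into the TeSR-E8. Include it at plating and in each daily feed through day 9. On day 6, look for NGFR-positive cells that have neither SOX2 nor PAX6. You should see about one cell in ten. On day 9, measure PAX3 and MSX1.

Now, ACBI1 also removes SMARCA2 and PBRM1, and a disease model needs the right gene. You can confirm BRG1's role with inducible SMARCA4 shRNA, giving 1 µg/ml doxycycline from 72 hours before induction onward and expecting a similar, though not identical, phenotype. Choose your lineages from the pretreated cultures, and leave room in the project for crest.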